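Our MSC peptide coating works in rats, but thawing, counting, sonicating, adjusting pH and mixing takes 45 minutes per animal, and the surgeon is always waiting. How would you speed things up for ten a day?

I'd batch everything except the final mix, which should leave about five minutes per animal.

Sonicate the day's peptide stock once in the morning, spin out the bubbles and make ten single-dose aliquots plus two spares.

If it is PuraMatrix, you can probably drop the pH adjustment. MSCs in HBSS tolerate 0.8 to 1.0% peptide at pH 4 to 5 for an hour, whereas neutralizing first can clump it and kill cells. Check viability and retention against your current recipe, and switch between studies. If you keep the adjustment, use a fixed volume of base or buffer, established by titrating three cell-free test mixes for each lot. Add it at the usual point just before use, because neutralizing early can set the gel in the tube.

Thaw, wash and count cells in two or three batches, each covering three or four rats. Hold them as single doses on ice in a DMSO-free isotonic medium, and keep any salt-free sucrose step until the last moment. Have the surgeon call you at a fixed point about five minutes before application, then spin, resuspend and mix beside the table. A second person can thaw the next batch meanwhile.

Before the first full day, hold one batch for zero, one, two and three hours, then check viability in the gel and overnight attachment. Use the longest hold that matches fresh cells. If they decline quickly, freeze single-dose vials with a verified post-thaw yield and start each during the preceding operation.

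Spread treatment groups across batches and log the hold times, so cell age doesn't masquerade as a treatment effect.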